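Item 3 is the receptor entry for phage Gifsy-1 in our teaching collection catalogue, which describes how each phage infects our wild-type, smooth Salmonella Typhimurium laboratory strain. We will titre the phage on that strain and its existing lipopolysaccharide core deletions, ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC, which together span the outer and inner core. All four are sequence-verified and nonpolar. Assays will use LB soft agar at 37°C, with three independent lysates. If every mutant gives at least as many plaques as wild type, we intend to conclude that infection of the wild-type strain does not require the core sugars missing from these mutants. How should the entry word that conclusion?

The four deletions truncate the core at successively deeper positions, and because they are verified and nonpolar, effects on downstream genes are not a serious concern. Three independent lysates guard against an unusual stock, and LB soft agar at 37°C is suitable provided the wild type gives countable plaques.

Deep truncations, particularly ΔwaaG and ΔwaaC, can disturb the outer membrane and reduce its porin content. That would complicate a fall in titre, since loss of a protein receptor could mimic a sugar requirement. The outcome under consideration has no such fall, so it would show that the phage can infect each mutant without the missing sugars.

Extending that result to the wild type requires infection to proceed in the same way in both backgrounds. However, O antigen is attached to the outer core, so all four mutants also lose it. Its chains can shield receptors near the membrane. A phage might need contact with core sugars to reach or engage its receptor on a smooth cell, yet bind directly once that receptor is exposed. Improved access could also offset weaker binding, leaving equal or higher plaque counts. Agreement among the mutants cannot exclude either possibility, because they share the same confounding change.

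A ΔwaaL strain, with a complete core but no O antigen, would reveal the core's contribution in rough cells. It would still leave the requirement in smooth cells untested, so constructing it would not rescue the intended claim.

If the counts come out as anticipated, the entry should read: "Gifsy-1 plates at least as efficiently on ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC as on wild type, so the missing core sugars are dispensable in these rough mutants. Because the mutants also lack O antigen, a requirement during infection of smooth cells remains unresolved." That wording is secure; a bypass in rough cells is only a risk.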